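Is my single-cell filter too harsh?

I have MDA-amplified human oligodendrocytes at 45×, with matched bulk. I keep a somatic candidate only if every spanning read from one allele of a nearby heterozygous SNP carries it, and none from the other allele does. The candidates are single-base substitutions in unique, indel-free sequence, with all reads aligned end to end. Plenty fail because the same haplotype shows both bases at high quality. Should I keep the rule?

Yes, keep it. Perfect linkage becomes too harsh when alignment can make a variant read look like reference. That happens at deletion breakpoints, where a read crossing the junction may be mismapped or clipped incorrectly, and it justifies forgiving one apparent reference read on the deletion haplotype.

Your candidates are substitutions, though, and your reads align uniquely over their full length. There is no junction for the aligner to mishandle. A high-quality reference base on the candidate's haplotype is therefore good evidence that the amplified DNA contains two versions of that chromosome copy. That is what you expect from a polymerase error or damage to one starting strand. A fixed mutation would have been on both strands and passed to essentially all their copies. Forgiving the conflicting read would mainly let artifacts back in.

Carry on with your usual base and mapping quality filters, discard the mixed sites, and remove anything found in bulk. Retain the normal per-cell support requirement, since a few reads can agree by chance, and correct any burden estimate for the fraction of the genome you could assess.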